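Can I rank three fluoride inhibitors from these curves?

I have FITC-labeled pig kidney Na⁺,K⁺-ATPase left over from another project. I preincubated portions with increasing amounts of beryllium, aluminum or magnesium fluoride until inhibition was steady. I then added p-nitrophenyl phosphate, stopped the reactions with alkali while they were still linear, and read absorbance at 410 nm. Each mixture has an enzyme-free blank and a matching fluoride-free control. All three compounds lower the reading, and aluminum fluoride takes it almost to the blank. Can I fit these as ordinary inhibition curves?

Best answer: Your readings arise when active pumps hydrolyze p-nitrophenyl phosphate, releasing a product that is yellow in alkali. Fewer working pumps make less product, so absorbance falls.

There is a known difficulty with aluminum fluoride and FITC-labeled pumps, but it arises when the dye's fluorescence is used to report conformation. The mixture can quench that emission strongly and apparently nonspecifically, making a drop look like domain movement. You measured product absorbance at 410 nm, so the brightness of the label never enters your result. Go ahead and fit all three curves.

Subtract the matching blank from each reading, then calculate percent activity as 100 × corrected sample/corrected control. Plot this against the logarithm of the concentration you varied. For curves that run from full activity to zero, fit activity = 100/[1 + (c/IC₅₀)ⁿ], where c is concentration and n is the slope factor.

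Report each IC₅₀ with its confidence interval and the total metal and fluoride concentrations. Your nearly blank aluminum readings mean nearly complete inhibition.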